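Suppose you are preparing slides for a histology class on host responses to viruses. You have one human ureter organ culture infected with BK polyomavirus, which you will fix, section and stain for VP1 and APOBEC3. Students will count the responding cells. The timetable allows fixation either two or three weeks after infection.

**Which date should you choose?**
Choose three weeks. Viral protein is already widespread at day 14, but APOBEC3 is scarcely visible then. By day 21, both are plentiful.

**Where will the responding cells be?**
Most will be antigen-negative cells beside late-stage infected cells leaving the surface, possibly responding to interferon from those damaged cells. Counting only VP1-positive cells would overlook them.

**What should the class be told to do?**
Give them day 21 sections, and have them find extrusion sites and count APOBEC3 in both infected cells and VP1-negative neighbours.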